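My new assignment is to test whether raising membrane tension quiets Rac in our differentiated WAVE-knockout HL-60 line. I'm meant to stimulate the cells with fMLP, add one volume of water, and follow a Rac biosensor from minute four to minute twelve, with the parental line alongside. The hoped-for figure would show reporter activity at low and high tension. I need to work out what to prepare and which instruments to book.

The label "high tension" bothers me, because nothing in the plan measures it. WAVE-deficient cells roughly double in size at this dilution with no detectable enduring increase in tether force, despite starting low. Their Rac signalling still comes to match wild type in the same medium. I could get exactly the figure we want and label it wrongly.

Perhaps folds open and supply area, or perhaps the bilayer tightens while its grip on the cortex loosens. Those are untested ideas, and a flat force trace wouldn't choose between them. Since outcomes vary across labs, I also can't assume that our line will stay flat. I need the optical trap.

I'll make up deionized water with 0.2% BSA and 10 nM fMLP to match our medium. For each cell, I'll take a confocal stack for volume and a baseline tether force. Then I'll add an equal volume of that water and repeat both measurements on the same cell, spreading readings over minutes three to fifteen to bracket the movie. Experience suggests that parental cells behave similarly, but I'll measure them too.

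Separate dishes will get isotonic medium, since flow, elapsed time and repeated pulling could shift force by themselves. Others will get latrunculin, which lowers tether force, to show that I can see a real change. Before starting, I'll write down the smallest rise I'd call meaningful.

The deciding number is the diluted cells' force change minus the sham's, with its confidence interval. A clear increase means I keep this protocol and add controls for other osmotic effects. An interval that excludes my threshold rise, with latrunculin working, means I dilute further and remeasure cells that remain intact. Any other outcome means my measurement needs work.

I'll book the trap first, and label the condition "0.5× medium" until the force data justify more.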